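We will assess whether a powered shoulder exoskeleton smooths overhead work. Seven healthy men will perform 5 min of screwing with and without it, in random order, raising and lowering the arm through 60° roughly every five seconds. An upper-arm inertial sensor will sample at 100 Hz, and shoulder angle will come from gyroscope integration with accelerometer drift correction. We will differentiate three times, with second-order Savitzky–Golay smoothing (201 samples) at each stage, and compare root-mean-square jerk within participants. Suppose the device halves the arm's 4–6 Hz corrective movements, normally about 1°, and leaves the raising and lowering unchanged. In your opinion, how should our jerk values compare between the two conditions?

If this experiment wrongly found no benefit despite clean traces and a well-calibrated sensor, the cause would probably be a processing step shared by both conditions. The candidate is the smoothing, since 201 samples span two seconds, or about ten cycles of the corrective movement.

For a sinusoid, jerk amplitude is angular amplitude multiplied by angular frequency cubed. Treating the raising and lowering as a 30° amplitude at 0.2 Hz gives roughly 60°/s³, while a 1° correction at 5 Hz gives roughly 31,000°/s³. The corrections therefore dominate true jerk, and halving them should almost halve its root-mean-square value.

However, a second-order Savitzky–Golay smoother of this length has a cutoff near 0.5 Hz. It preserves the slow movement but passes at most about 5% of the amplitude near 5 Hz. Three passes leave roughly one ten-thousandth, reducing the corrective jerk to around 3°/s³ or less. Because the components add in quadrature, halving this remnant beside 60°/s³ changes the total by only about 0.1%. Any incidental change in lifting speed would matter more, since moving just 3% faster raises jerk by about 9%.

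Noise amplification is a fair reason to smooth, but it does not require so long a window. The corrections have angular velocities of roughly 30°/s, far above typical gyroscope noise of around 0.1°/s, so they should remain measurable with a much wider passband.

As planned, the jerk values should be practically identical in the two conditions, roughly 40°/s³ root-mean-square for sinusoidal lifting, even though true jerk has fallen by about half. To recover the effect, start from gyroscope angular velocity, low-pass it once at about 10–12 Hz and differentiate twice. Passing synthetic traces with 1° and 0.5° corrections through the revised analysis should confirm a ratio near two to one.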